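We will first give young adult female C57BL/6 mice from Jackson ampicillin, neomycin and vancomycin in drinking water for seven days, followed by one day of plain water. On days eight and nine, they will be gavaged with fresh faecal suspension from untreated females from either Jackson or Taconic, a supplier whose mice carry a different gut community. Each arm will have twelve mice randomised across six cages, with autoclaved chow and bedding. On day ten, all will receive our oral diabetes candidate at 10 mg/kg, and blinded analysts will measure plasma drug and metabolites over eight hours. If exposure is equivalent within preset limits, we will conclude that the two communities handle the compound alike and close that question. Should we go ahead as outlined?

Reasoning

Using Jackson recipients throughout removes host genetics as an explanation, and autoclaved supplies limit stray organisms. Cage mates share microbes, but six cages per arm provide real replication. Noise is not a great worry for your conclusion either, since wider confidence intervals make equivalence harder to declare. The more dangerous error would be something that makes the arms truly alike on the dosing day.

Leftover antibiotic could do that. Oral vancomycin and neomycin are poorly absorbed, and antibiotic-treated mice have enlarged caeca and slower gut transit. After one day of plain water, enough may remain to inhibit incoming bacteria. The second gavage helps, but it comes only a day before the drug.

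Could the communities establish themselves in that time? Fast growers can reach high numbers within a day or two, but slower anaerobes and organisms that depend on their neighbours' products need longer, and the mixture usually takes weeks to settle. Both arms could therefore carry sparse or similarly distorted communities on day ten, lacking the very organisms that distinguish the donors.

Bacteria also affect exposure through the host, by altering bile acids, the gut lining, and intestinal and liver enzymes. Those changes follow colonisation, so both arms would probably still share much of the physiology left by antibiotics. Transferred bacteria might metabolise some drug immediately, making a difference informative. Matching plasma curves, however, could mean either that the communities handle it alike or that neither was yet functioning normally, and nothing you measure separates those explanations.

I would not go ahead on this schedule. I am fairly sure it carries a serious risk of misleading equivalence, although I cannot say whether your compound is sensitive to gut bacteria. Move dosing to about three weeks after the last gavage, and confirm beforehand from faecal bacterial load and composition that each arm has recovered, resembles its donors and differs from the other. Equivalent exposure would then justify closing the question.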